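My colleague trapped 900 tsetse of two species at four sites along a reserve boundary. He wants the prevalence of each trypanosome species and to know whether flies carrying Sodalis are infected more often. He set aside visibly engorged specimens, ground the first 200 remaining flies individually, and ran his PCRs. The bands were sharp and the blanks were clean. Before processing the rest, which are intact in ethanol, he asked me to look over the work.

My main recommendation is to switch to the head and proboscis. His extracts include the abdomen, where DNA from swallowed trypanosomes reportedly remains for up to eight days, compared with 24 hours in the head. Rejecting engorged flies does not solve this, because the DNA outlasts the visible meal.

The share positive from residue is roughly q × w / f: the fraction of meals containing parasites, times the detection window, divided by the feeding interval. Assuming 5% infected meals and feeding every three days gives up to about 13% for abdomens and 2% for heads.

He need not give up any target. Heads contain foregut and salivary ducts and yield T. vivax, T. congolense, Sodalis and T. brucei, the last much more often than its life cycle would suggest.

I advised the following procedure.

1. Keep collecting straight into 95% ethanol, and score wing fray for age.
2. Detach each head and proboscis with a new blade, saving the body separately.
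3. Freeze in liquid nitrogen, crush, column-purify and elute in about 60 µL.
4. Amplify trypanosome ITS1 and the chromosomal haemolysin gene of Sodalis. Check apparent Sodalis absence by qPCR.
5. Verify negatives with a tsetse PCR and sequence representative positives.
6. Fit a logistic regression for each trypanosome species on Sodalis status, sex, age and a combined site-and-fly-species factor, since pooling populations can manufacture associations. Add interactions only if positives are plentiful, and report the first 200 flies separately.

The clearance evidence is preliminary, and sensitivity against dissection is unknown. He should compare some heads with their abdomens if funds allow, reading abdomen-only positives as either residue or immature infections. Head positivity remains a proxy that can reflect the past day's meal, misses midgut-only infections and does not demonstrate transmissibility. Questions about establishment or maturity need dissection.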